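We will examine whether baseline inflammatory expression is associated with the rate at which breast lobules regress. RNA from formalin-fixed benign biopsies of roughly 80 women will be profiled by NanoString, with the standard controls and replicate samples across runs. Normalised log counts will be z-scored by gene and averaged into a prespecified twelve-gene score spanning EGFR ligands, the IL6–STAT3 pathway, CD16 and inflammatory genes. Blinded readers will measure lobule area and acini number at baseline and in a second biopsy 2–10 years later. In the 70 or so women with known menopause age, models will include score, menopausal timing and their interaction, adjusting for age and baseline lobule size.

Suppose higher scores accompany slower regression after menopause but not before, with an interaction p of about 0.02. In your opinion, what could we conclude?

The claim that the association differs by menopausal status rests on a direct interaction test, which matters because significance in one subgroup and not the other would not establish a difference. Interaction estimates from about 70 women are noisy, and a p of 0.02 would mean little if it were picked from many genes or scores. Here there is one prespecified score, and the interaction is part of the planned model, so that concern has little force. Blinded reading and adjustment for age and starting lobule size also address the obvious sources of bias.

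We could reasonably conclude that higher baseline inflammatory expression is associated with slower lobular regression after menopause, with moderate evidence that the relationship differs before menopause. The size of that difference will be uncertain, and a small premenopausal association remains possible. The finding applies to the combined score in women with benign biopsies. It fits the idea that inflammation restrains postmenopausal involution, though an observational association does not establish that mechanism.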